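A polymer crosslinked with too much 1,3-diaminopropane can have the expected nitrogen content and still soften at a disappointingly low temperature. Linkers anchored at one end probably close into rings instead of reaching a second chain. The polymer is capable of better, given less linker.

Blood processing has an optimum too. A moderate spin removes platelets, which inflate measurements of the plasma lipid sphingosine 1-phosphate. A longer, harder spin pushes the reading slightly up again, possibly because packed red cells release their own stores.

These cases share no mechanism, but in each, the result at an extreme setting partly reflects unwanted effects of that setting.

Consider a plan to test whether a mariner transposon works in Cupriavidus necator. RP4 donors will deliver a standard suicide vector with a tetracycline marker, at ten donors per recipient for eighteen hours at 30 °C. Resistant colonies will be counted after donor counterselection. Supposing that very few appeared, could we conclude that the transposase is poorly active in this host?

We could not. The donor excess corresponds to the surplus linker or the hard spin, and only that one demanding condition has been included. A colony requires survival as well as transposition. If the mating kills recipients, the count will understate the enzyme's ability, and a usable tool may be discarded.

Such killing is established in Escherichia coli. Standard suicide vectors lack RP4's entry-exclusion gene, trbK, so nothing limits repeated attack by the transfer machinery. Delivering an expressed copy protects recipients and recovers more edited cells.

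To see whether this applies to Cupriavidus, put trbK inside the transposon with a promoter and ribosome-binding site active in that host. Compare both vectors at 1:1 and 10:1, in triplicate, and divide viable recipients by those in a donor-free control. A survival deficit that trbK relieves would implicate the donors. Tune transposase expression only once survival is secure.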